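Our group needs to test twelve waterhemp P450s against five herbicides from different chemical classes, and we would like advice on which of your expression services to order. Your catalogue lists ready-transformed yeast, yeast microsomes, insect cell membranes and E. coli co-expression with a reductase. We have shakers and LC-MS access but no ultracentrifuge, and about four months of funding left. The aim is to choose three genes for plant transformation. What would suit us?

I'd order the ready-transformed yeast and screen whole cells. That needs only your shakers and LC-MS, the cells supply their own NADPH, and repeats are cheap. Ask for codon-optimised genes in a host expressing a plant reductase, plus an empty vector control and, if possible, a known herbicide-metabolising P450. Confirm that delivery, including synthesis, fits within about six weeks.

Twelve genes and the vector control against five herbicides in triplicate makes 195 cultures. For a galactose system, induce at matched density for about 16 hours at 28 °C, then add 20 to 50 µM herbicide, keeping solvent below 1%. Sample at 4 and 24 hours, mix whole culture with an equal volume of acetonitrile and spin it down. Look for metabolites, since small losses of parent are hard to measure. With aryl methyl groups, the alcohol (+15.995 Da) can oxidise further by 24 hours, so also search for the aldehyde (+13.979) and acid (+29.974), allowing for any ester hydrolysis.

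Budget for yeast microsomes too, for kinetics and to retest negatives before calling them inactive. Buying them avoids the centrifuge problem. Cells that turn over one herbicide can still miss activity towards another, possibly through poor uptake, and microsomes can miss activity that cells show. For weakly acidic herbicides, first try medium at pH 5 to improve uptake. Insect membranes are worth considering for a strong candidate that fails in yeast, while E. coli often needs more optimisation than you have time for.

Aim to finish screening and retests by month three, and choose genes on reproducible turnover and expression in resistant plants. A negative in both yeast assays may only mean poor expression.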